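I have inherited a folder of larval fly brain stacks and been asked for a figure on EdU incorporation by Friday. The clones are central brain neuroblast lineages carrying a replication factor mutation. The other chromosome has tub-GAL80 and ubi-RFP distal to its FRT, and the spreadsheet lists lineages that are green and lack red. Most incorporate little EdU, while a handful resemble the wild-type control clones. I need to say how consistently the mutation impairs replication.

Ordinarily I would call every green lineage mutant and tally the defective ones. The weakness of that habit is that central brain neuroblasts can silence tub-GAL80 and hand the silent state to their daughters. Heterozygous lineages then glow and pass for unaffected mutants.

Could that explain my handful? A lineage that had merely silenced GAL80 would still carry the arm and make RFP, which needs no GAL4. Everything in this spreadsheet lacks red. These lineages have lost the wild-type arm, so I can treat them as mutant and do the ordinary tally.

I will code the files, measure the EdU-positive fraction of each clone, and set the threshold for a defect from the controls. Then I will report defective clones over all listed clones, with an interval bootstrapped over brains. Adjusting for false clones would exaggerate the effect, since the list already excludes them.

The handful stays in the figure. Leftover protein or redundancy could explain those lineages, although these images cannot tell me which.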